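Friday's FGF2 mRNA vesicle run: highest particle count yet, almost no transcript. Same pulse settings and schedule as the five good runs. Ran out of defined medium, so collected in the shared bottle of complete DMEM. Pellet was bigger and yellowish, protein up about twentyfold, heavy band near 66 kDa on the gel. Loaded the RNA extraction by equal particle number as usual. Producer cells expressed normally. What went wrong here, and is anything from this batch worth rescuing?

The complete DMEM almost certainly contained serum, and that swamped your prep. The 66 kDa band is bovine albumin, which fits the yellow pellet and extra protein, while serum lipoproteins and vesicles explain the record count. Loading the extraction by particle number then meant putting in only a small fraction of your usual producer EVs. Serum RNases may also have removed exposed transcript, but dilution is the likelier explanation.

Your FGF2 vesicles may well still be there. Extract the same fraction of the total prep as you would from a good run and calculate total copies per harvest. Include an RNA spike-in to catch poor recovery or inhibition, plus a no-RT control.

If total copies are near normal, size exclusion will remove most of the albumin, though bovine EVs and some lipoproteins will remain. With human producer cells, capture on human-specific CD63 or CD81 beads can recover material for RNA analysis. I wouldn't use this batch for functional or animal work, because serum components confound both dosing and growth readouts. If total copies are low too, discard it.

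Repeat the run in defined medium with the same pulse settings, and set aside a reserve bottle. Should you run out again, washing twice and collecting in plain serum-free DMEM is a better stopgap, provided your cells tolerate it.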